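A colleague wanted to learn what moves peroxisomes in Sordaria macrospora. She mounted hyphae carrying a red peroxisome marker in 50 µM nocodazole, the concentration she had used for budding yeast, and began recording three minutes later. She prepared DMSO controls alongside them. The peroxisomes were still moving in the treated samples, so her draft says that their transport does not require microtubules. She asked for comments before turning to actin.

The conclusion is premature, because nothing shows that the microtubules were gone. A yeast dose can be severalfold too low for acute treatment of a filamentous fungus. The related Podospora anserina retains bundles at 175 µM and takes around 350 µM to lose them promptly. Any remaining bundle might still carry peroxisomes.

That figure rests on limited evidence, and findings differ between labs. Sordaria could need much less, so she should measure its requirement herself.

She should dissolve nocodazole at 10 mg/mL in DMSO and mount a tagged tubulin strain in a roughly doubling series from 30 to 350 µM. The top dose takes 10.5 µL of stock per mL of final medium, giving about 1.1% DMSO, which the control must match. Dilutions should be fresh and free of crystals. The working dose is the lowest that empties the same kind of hyphae of bundles within three minutes.

She can then record both markers in one cell. Movement without visible microtubules would support her claim. Arrest would call for a washout control to address toxicity.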